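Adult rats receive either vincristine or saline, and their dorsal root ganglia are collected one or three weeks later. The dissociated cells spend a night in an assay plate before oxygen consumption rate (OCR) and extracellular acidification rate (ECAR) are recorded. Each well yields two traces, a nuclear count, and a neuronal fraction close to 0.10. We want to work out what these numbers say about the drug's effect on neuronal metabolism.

For either readout, a mixed well's background-corrected rate is

M = Na + Gb,

where N and G count neurons and non-neuronal cells, and a and b are their rates per cell. With G = 9N, the non-neuronal share is S = 9b / (a + 9b).

Guessing that glycolytic glia have a high b makes purification look essential. However, volume grows with diameter cubed, so a cell four times wider holds 64 times as much. Thus a can greatly exceed b, leaving S small even for ECAR. Purification would then risk large neurons for little benefit.

One equation cannot give both a and b. We need a well with N near zero, which the neurons' weak adhesion provides.

1. Spin the cells through 15% bovine serum albumin and plate on uncoated plastic with 10% serum and cytosine arabinoside.

2. Shortly afterward, wash sister wells repeatedly with medium, using a schedule piloted to remove neurons and spare other cells.

3. After overnight culture, assay both sets with identical injections.

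4. Fix, stain with NeuN and DAPI, and count the measured area. The washed wells' non-neuronal count, H, must remain substantial.

Their rate is W ≈ Hb, so b ≈ W/H, and

S ≈ (W/M) × (G/H).

Evaluate S separately for OCR and ECAR, at baseline and under stimulation, ideally in both treatment groups. Keep the mixed preparation when S is too small to explain the drug effect. Otherwise, enrich or report mixed-culture results.

When S is small, the rate per nucleus is approximately a times the neuronal fraction. A slip from 0.10 to 0.08 then mimics a 20% deficit, so compare fractions at both timepoints. Prepare, assay, and analyze treated and control animals in pairs.

The expectation of a small S rests on little evidence, so quote only your own values. Residual neurons bias S upward, washing may remove satellite glia, and glia may behave differently alone.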